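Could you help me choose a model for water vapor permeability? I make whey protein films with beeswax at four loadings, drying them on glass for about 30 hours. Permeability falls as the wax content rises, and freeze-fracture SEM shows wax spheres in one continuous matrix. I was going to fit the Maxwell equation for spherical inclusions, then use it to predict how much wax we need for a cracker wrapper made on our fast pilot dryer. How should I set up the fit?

Establish where the wax is before fitting anything. Maxwell's equation assumes spheres scattered through a matrix, and your images show only that some wax takes that form. Fracture SEM is dominated by relief and can conceal wax-rich layers at both faces. Such layers could supply much of your barrier, and they might not form in the fast dryer.

1. Remake each loading with Sudan III added to the beeswax before emulsification. Dry films by both processes, including wax-free controls.
2. Let portions of the emulsions stand at each drying temperature for at least the corresponding time. Take colored cream as a warning.
3. Give most of your effort to cross-sections, viewed near 200× by differential interference contrast. Check for concentrated dye at both boundaries, using the controls to identify edge artifacts. The side against the support can hold a layer even though beeswax floats.
4. Survey several SEM fields on each face at 1000–2500× for porous or irregular wax deposits, noting any gaps.
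5. Compare contact angle, gloss and permeability with the controls. These can support the microscopy, but they also reflect roughness and lipid chemistry.

If stain runs through the thickness and the surfaces agree, try Maxwell. For dilute, nearly impermeable spheres, P/P₀ = 2(1 − φ)/(2 + φ), where P₀ is the wax-free permeability and φ is the wax volume fraction in the dry film.

If you find bands as well as spheres, the film is partly stratified. For continuous bands, start with resistances in series: L/P = L₁/P₁ + L₂/P₂ + L₃/P₃, where L is thickness and the subscripts denote the top, core and bottom. Patchy deposits will not behave as complete barriers.

Evidence for concealed layers is slim and may not extend to your recipe, so either outcome is possible. If the two dryers give different structures, choose the wax loading from measurements on pilot-dried films.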